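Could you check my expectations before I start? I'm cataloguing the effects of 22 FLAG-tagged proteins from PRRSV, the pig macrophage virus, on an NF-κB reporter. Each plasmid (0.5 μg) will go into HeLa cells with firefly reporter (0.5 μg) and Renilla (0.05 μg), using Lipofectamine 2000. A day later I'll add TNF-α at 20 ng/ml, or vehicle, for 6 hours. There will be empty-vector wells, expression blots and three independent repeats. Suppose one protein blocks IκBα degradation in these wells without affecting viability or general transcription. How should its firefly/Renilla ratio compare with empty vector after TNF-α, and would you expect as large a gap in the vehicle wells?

TNF-α activates IKK, which phosphorylates IκBα and marks it for destruction, freeing NF-κB to enter the nucleus. Six hours is enough for firefly luciferase to accumulate, so your empty-vector ratio should rise well above vehicle, probably severalfold or more. If a protein keeps IκBα intact, most NF-κB stays in the cytoplasm and much of that rise is lost. With viability and general transcription unaffected, Renilla should hold roughly steady. The plasmids also tend to enter the same cells, so untransfected cells won't dilute the effect.

Could it matter that HeLa cells aren't the pig macrophages this virus grows in? It would if you were claiming that the protein does the same thing during infection. But you're cataloguing effects on this reporter, and you've supposed that the block occurs in these very wells. HeLa cells have a working TNF-α pathway, so the prediction holds.

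In the vehicle wells, IκBα is already restraining most of the NF-κB. The firefly signal there comes from a little basal pathway activity plus background from the minimal promoter, and stabilising IκBα can remove only the first part.

So after TNF-α, expect a firefly/Renilla ratio clearly below empty vector, approaching the unstimulated level if the block is strong. With vehicle, expect a much smaller gap, with the ratio similar to empty vector or modestly lower.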